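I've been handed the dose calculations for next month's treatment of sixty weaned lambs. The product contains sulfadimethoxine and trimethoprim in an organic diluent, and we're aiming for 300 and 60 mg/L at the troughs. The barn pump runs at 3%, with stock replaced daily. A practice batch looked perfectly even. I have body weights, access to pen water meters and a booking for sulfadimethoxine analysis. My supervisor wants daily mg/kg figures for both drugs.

That booking won't be enough. I could divide sulfadimethoxine by five, but that assumes both drugs survive the trip equally well. Trimethoprim can arrive at roughly a twentieth of target while the sulfonamide is about right, probably because it precipitates. Neither the diluent nor a fresh, even-looking batch rules that out. Above all, I need trimethoprim measured at the troughs.

First I'll work out the stock. Dividing the targets by 0.03 gives 10 g/L sulfadimethoxine and 2 g/L trimethoprim. The latter exceeds published water solubility, which I'll treat only as a warning, since delivery can be lower than even saturated stock would supply. I'll also test a batch in barn water at barn temperature for the full 24 hours.

During treatment, I'll sample the tank and the near, middle and far troughs before every renewal, then about 1, 4, 8 and 12 hours later. Every sample gets both assays.

Recovery is measured concentration over target. If both drugs start low, the lines are probably filling, which can take half a day. If trimethoprim alone stays low, I'll compare tank and troughs to see where it goes missing. Then I'd try weaker stock with a higher pump fraction, or another formulation, and measure again.

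For each drug's daily dose, I'll multiply trough mg/L by L/kg drunk in each interval and add the results. Anything unassayed goes down as "not determined", with the nominal dose footnoted and a warning that delivery may have been far lower.

I'll look for deposits daily, flush at the end and sample beyond three days, since trimethoprim can linger that long.

I can't use "a twentieth" as a correction, because the evidence is narrow and our barn may do better. I'll also want plasma results before crediting both drugs with any benefit. Weaned lambs get very little oral trimethoprim into their blood.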